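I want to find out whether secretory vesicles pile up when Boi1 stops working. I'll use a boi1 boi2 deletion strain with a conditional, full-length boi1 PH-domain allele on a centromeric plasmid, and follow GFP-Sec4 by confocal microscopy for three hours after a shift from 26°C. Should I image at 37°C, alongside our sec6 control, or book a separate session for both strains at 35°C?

The shift is meant to be an off switch, but it acts on the whole cell as well as on your protein. When a treatment both damages a component and stimulates the systems supporting it, the stronger treatment can leave more function intact.

In your experiment, warming weakens the mutant protein, while at 37°C it also raises the membrane lipid PI(4,5)P2, which may help the PH domain to keep working. You could see little vesicle accumulation and decide that Boi1 is dispensable for secretion, when you had never switched it off. A striking sec6 phenotype would not reveal the mistake, since it says nothing about the state of Boi1.

Book the separate session. Several full-length boi1 alleles block growth at 35°C but allow it at 37°C, a reversal that holds whether or not the lipid explanation is right. Such mutants have not tolerated tagged Sec4, so be ready to use electron microscopy of untagged cells instead, and first spot whichever strain you can build beside its wild-type counterpart at 26°C, 35°C and 37°C for two days, to confirm where this allele fails. Keep it on its centromeric plasmid, the form in which such alleles have been recovered. Then measure the temperature in the imaging dish itself and hold it at 35°C, without setting it a little high for good measure.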